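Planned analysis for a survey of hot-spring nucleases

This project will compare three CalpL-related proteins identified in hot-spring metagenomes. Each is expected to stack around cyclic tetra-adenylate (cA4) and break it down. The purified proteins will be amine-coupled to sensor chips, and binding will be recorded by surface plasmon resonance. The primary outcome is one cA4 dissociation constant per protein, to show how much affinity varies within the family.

Each KD will come from a series of surface densities. Densely coupled Sulfurihydrogenibium CalpL assembles with its neighbours and cleaves cA4, and product release raises the fitted KD about 50-fold. The effect is not established for these relatives, but with one surface each we could not distinguish differences in cleavage from differences in affinity.

Each protein will be coupled at six twofold dilutions starting from 1000 nM. Every surface will receive cA4 and 2′F-cA4, whose resistance to each enzyme will be confirmed by HPLC. Double-referenced single-cycle data will be fitted 1:1, and KD will be plotted against immobilisation level.

Movement in both ligands' KDs will prompt investigation of mass transport or avidity. Stable but unequal values will prompt tests for density-independent cleavage or altered analogue binding.

Our working expectation is a constant analogue KD, with the cA4 KD approaching it at low loading. We will extend the dilutions until the cA4 value plateaus, compare the proteins on those plateaus, and tabulate each beside its 2′F-cA4 KD.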